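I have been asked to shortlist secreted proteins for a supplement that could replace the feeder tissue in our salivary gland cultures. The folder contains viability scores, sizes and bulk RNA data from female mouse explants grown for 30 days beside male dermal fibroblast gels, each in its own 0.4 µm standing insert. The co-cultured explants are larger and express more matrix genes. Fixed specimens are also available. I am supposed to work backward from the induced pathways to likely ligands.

Before ranking anything, I need to know whose RNA this is. Thirty days is long enough for fibroblasts to reach the other insert and coat an explant. My induced pathways could simply be fibroblast transcripts, and a benefit that needs contact might never be reproduced by a supplement. Support for this crossover is slim and inconsistent between labs, so I have to check our material.

The sex difference gives me a marker. I will look for Y-linked transcripts in each sample, with feeder tissue as the positive control and unexposed female explants as the negative. Bulk RNA could miss a few cells, so I also want Y-chromosome hybridization on sections that include the surface. Rinsing may have removed a coating, which means the next run needs imaging before harvest.

I will record the fraction of affected wells and redo the comparison without them. Then I will request a filtered conditioned-medium test before we buy proteins. If separation remains unverified, my shortlist must say that contact could explain the benefit.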